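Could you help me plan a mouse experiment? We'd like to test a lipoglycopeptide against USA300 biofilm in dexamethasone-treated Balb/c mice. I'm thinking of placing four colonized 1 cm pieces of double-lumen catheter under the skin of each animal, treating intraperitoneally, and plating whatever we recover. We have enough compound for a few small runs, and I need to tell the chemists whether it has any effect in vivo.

Spend the first two runs on a pilot and its repeat, with two of each mouse's four pieces split lengthwise. Uncut catheter could hand your chemists a false negative. Even vancomycin can miss S. aureus there while working on split pieces, although that contrast might be run-to-run variation.

1. Split before inoculating, and open both channels. Check adhesion by plating spares.
2. Use separate pockets, and turn each split piece so its lumen faces down onto tissue.
3. Begin dosing at the plateau, around day 3 in your mice. Give several animals vehicle, several your compound, and several vancomycin at 55 mg/kg intraperitoneally twice daily for five days. Keep the infection to USA300 alone.
4. Note plugging and orientation at harvest.
5. Average log10 CFU per mouse for each form, and subtract the treated group's mean from the vehicle group's.

Assess your compound independently of vancomycin. If it does nothing on either form, investigate dose, susceptibility and tolerance. If it works equally on both, stay with uncut pieces. If split pieces clearly win, switch, and tell the chemists it acts on tissue-exposed biofilm, mentioning any lower vehicle counts that could flatter it.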